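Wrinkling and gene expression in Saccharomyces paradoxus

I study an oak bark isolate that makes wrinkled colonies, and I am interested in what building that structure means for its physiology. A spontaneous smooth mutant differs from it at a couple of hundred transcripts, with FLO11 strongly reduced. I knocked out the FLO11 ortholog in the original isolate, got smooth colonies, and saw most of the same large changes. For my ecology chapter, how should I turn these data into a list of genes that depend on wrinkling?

Best answer: Get a second smooth mutant in which FLO11 stays on, and base the list on that. Both of your smooth strains are short of Flo11, so their agreement cannot separate this shortage from the absence of wrinkles. In S. cerevisiae, deleting FLO11 affects many genes, even regulators upstream of it, while flattening a colony by another route can affect very few.

The CIS3 ortholog is a sensible first target. I would not assume that it transfers between species, so make two independent knockouts and check that they are as smooth as your mutant and keep most of their FLO11 transcript. Move to other structural genes if necessary.

Profile everything together against the wrinkled isolate. Whichever equally smooth strain changes least gives your best estimate of what wrinkling contributes. Your candidates are the genes that shift by similar amounts in all the smooth strains. Judge this from the sizes of the largest changes, because a genome-wide correlation can obscure the distinction.

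If the chapter is due first, say only that deleting FLO11 reproduces the shared changes.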